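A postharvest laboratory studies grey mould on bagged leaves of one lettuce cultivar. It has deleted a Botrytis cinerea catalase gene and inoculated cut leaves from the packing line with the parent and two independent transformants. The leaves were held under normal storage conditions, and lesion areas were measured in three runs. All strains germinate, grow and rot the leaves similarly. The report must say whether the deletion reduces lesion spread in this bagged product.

A lesion reflects both the fungus and the tissue it meets. Write its expected size as L(s,h) = B(h) × f(s,h), where B is the parent's lesion size on tissue h and f is the relative performance of strain s there.

Dividing by the parent removes B, but f still depends on h. Trouble therefore arises when one tissue stands in for others. Detached tomato leaves, for example, can give f near one for antioxidant mutants that are clearly impaired on attached leaves of other species. A general claim about virulence needs several hosts and a strain × host test.

Here, the tissue assayed is the product named in the question, held under the same conditions. The measured f is the quantity wanted, so the ordinary comparison is right.

Subtract the droplet area from each infected area and divide by the parent's mean for that run. Compare strains, accounting for run and leaf, and give confidence intervals and the fraction of inoculations forming lesions. If the intervals exclude a meaningful reduction, report that the deletion has little effect in this stored lettuce.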